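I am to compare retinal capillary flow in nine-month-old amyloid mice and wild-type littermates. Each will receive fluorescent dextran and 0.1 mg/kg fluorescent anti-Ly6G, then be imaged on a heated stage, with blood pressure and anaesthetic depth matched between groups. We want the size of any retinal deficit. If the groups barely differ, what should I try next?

Uneven anaesthesia is the obvious worry, but we are matching that. What bothers me is that every recording begins after a label has bound something that helps set the reading. Tools can change living targets without visible harm, leaving no untouched baseline. In brain slices, recording pipettes may leak nucleotides that silence connections before anyone tests them, although the recordings look clean.

My label binds neutrophils, which can plug capillaries. If it frees them, the mice with the most plugs gain most, and I could wrongly call their retinas normal.

In amyloid mouse brain, even this non-depleting dose can raise flow while leaving wild-types unchanged, probably by weakening neutrophil adhesion. Laboratories disagree about that, and for retina it is only my suspicion. So before adding animals to the same protocol, I'll take antibody-naive mice of both genotypes and record with dextran alone. Then I'll inject antibody or isotype control and follow the same vessels through a normal session. An antibody-specific rise that is larger in amyloid mice would reveal masking. Either way, I'll report the pre-injection deficit.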